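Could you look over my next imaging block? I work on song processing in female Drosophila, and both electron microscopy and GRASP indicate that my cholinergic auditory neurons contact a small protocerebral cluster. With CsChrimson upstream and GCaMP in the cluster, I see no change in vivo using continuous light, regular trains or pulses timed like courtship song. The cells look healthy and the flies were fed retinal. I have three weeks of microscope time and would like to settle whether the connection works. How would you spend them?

I would spend most of them recording with inhibition blocked. An intact brain can hold a healthy, connected cell below detection through every pattern you have tried, so a fourth pattern may tell you nothing new.

**Prepare the flies.** Aim for 10-20 per group, with virgins, mated females and any males kept distinct. Raise no-retinal or no-driver controls, plus a genotype missing the contact if one exists. An established target, if you have one, will confirm activation.

**Take a drug-free recording.** In carbogenated saline, image the dendrites at the contact. Give 10 ms red pulses at 40 Hz for 5 s, four times, 20 s apart. Score axons independently, as an effect may be convincing only in dendrites.

**Run the key test.** Switch to saline with 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then repeat without washing out. Together they block GABA-A, GABA-B and glutamate-gated chloride receptors. Also test 300 µM picrotoxin with 50 µM CGP54626, which can strengthen the response. Hold off on tetrodotoxin and cholinergic antagonists until there is a signal to challenge.

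**Drug the controls too.** The mixture provokes spontaneous transients regardless of connectivity. Believe only events that are aligned to the light and missing from controls.

**Quantify.** Use ΔF/F = (F − F0)/F0, with F0 averaged between 10 s and 0.2 s before onset. Referenced to the last prestimulus second, integrate from onset until 1 s past offset. Compare per-fly trial averages using Mann-Whitney tests and Holm's adjustment.

**Write up both conditions.** An unmasked response supports a functional pathway that was suppressed in your preparation. Directness, the site of inhibition and gating by mating state would each need further experiments. Another blank would not disprove the connection.

The concentrations were worked out for a single connection, without testing each drug alone, so let your first flies guide the dose. You wouldn't need this for a clear saline response, and couldn't use it for a synapse that depends on the blocked receptors.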